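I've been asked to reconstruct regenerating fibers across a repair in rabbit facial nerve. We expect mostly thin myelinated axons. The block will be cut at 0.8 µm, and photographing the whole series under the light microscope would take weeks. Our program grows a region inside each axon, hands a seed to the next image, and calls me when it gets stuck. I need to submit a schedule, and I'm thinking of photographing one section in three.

A quick schedule would assume that a third of the images means a third of the corrections, and that could be wrong even in direction. For small axons in rigidly aligned rat cutaneous nerve at 2.6 pixels/µm, tripling a 0.8 µm step raises total stops by nearly half. Most likely the profiles change enough between distant sections for seeds to miss them. I should anticipate something similar in rabbit, but weeks of photography justify finding out first.

I'll measure areas inside the myelin on one section and calculate d = 2√(area/π). Diameters mostly below about 4 µm would make me lean toward the full series. Then I'll photograph about 25 µm completely and follow the same representative axons at 0.8, 1.6 and 2.4 µm. For each run I'll log total stops, identity swaps and working time, photography included. I'll also look for pale spaces between sheaths traced as axons, which needn't trigger a stop.

I'll run that short stretch first and schedule whichever spacing keeps the paths correct for the least labor.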